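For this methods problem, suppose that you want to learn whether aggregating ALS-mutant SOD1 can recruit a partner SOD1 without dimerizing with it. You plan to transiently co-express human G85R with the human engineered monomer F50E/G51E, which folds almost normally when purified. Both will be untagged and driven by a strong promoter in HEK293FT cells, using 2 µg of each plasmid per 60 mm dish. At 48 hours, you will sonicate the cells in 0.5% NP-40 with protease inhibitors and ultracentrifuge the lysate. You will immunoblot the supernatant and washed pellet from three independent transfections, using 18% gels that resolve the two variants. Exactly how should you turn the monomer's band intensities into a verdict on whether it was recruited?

My first instinct is to call the monomer recruited if it appears in the pellet with G85R. That assumes it would otherwise stay soluble, so I need to examine the assumption.

Nearly normal folding after purification does not establish solubility after 48 hours of strong expression in HEK293FT cells. That much SOD1 can outrun copper loading and disulfide formation, and this variant also lacks the stabilisation of a dimer. It might therefore sediment unaided, and three co-transfections would simply reproduce a misleading band.

I need a baseline without G85R, but what should replace that plasmid? Doubling the monomer plasmid changes its dose, while empty vector may raise its expression by relieving competition. Wild-type SOD1 could compete for metals. An unrelated soluble protein under the same promoter is the fairest substitute.

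Could handling create the signal? Washing should remove most trapped supernatant, and protease inhibitors limit fragments that might confuse the resolved bands. However, neither prevents the monomer from sticking to G85R aggregates during sonication, so that remains a risk.

For quantification, pellet intensity alone would track expression. I would use unsaturated monomer bands, subtract any comigrating endogenous SOD1 signal, and divide each intensity by the proportion of its fraction loaded. With corrected pellet P and supernatant S, the insoluble fraction is P/(P + S).

My verdict would rest on that fraction with G85R minus the same fraction without it, paired within each of the three transfections. This requires two controls. The first is 2 µg of monomer plasmid plus 2 µg of the unrelated construct, giving comparable total monomer. The second is separately transfected monomer and G85R cells mixed before sonication.

I would call recruitment only if G85R itself pellets, the 95% confidence interval for the paired increase lies above zero, and mixing does not reproduce the increase. Similar fractions mean recruitment was not demonstrated, however dark the pellet band, and a high baseline or wide interval is inconclusive. I expect some monomer to pellet alone, though I am unsure how much. I am confident that the co-expression bands cannot give a verdict by themselves.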